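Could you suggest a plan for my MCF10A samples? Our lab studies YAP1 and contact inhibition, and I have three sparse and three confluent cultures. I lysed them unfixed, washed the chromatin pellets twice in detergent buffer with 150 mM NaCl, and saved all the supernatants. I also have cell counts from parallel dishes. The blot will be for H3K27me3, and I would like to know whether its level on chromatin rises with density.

Your target is a mark on histone H3, which is held within nucleosomes and stays there through detergent washes at this salt concentration. The pellets you have are suitable.

Extraction becomes a concern with weakly or indirectly bound regulators. YAP1 can leak away during native lysis, although labs differ in how much loss they see. Crosslinking intact cells with the cleavable reagent DSP is worthwhile when YAP1 stains nuclear yet blots as soluble, or when its chromatin association must survive harsh washes. A core histone needs no such help, so proceed normally.

1. Sonicate the pellets in reducing sample buffer and heat them.
2. Load equal cell equivalents on a 15% gel, with a dilution series to establish the linear range.
3. Probe for H3K27me3 and total H3.
4. Divide the mark's signal by total H3 for each culture, then compare the densities.

Run some saved supernatant alongside to verify that H3 stayed pelleted in your hands. That check covers this histone measurement, though it would say nothing about YAP1 retention in the same tubes.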